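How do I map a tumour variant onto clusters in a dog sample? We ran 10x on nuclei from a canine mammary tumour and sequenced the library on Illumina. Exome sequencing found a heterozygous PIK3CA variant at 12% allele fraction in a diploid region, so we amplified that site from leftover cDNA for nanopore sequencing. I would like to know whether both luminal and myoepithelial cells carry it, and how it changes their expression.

Genotype the nuclei twice. Accepting every well-supported molecule with a valid cell barcode can greatly inflate the mutant count, even after careful consensus calling. Chimeras and barcode or UMI errors are plausible but unproven causes. Your Illumina library offers separate evidence that a molecule existed.

1. List the Illumina barcode and UMI pairs assigned to PIK3CA in nuclei that passed filtering.
2. Put variant-spanning nanopore reads with a matching barcode in a permissive set. Those that also match a listed UMI form the strict set, which will lose some real molecules.
3. In each set, build quality-weighted UMI consensuses and combine them per nucleus, preferably with a Bayesian genotyper.
4. Compare the mutant fractions with 2 × VAF × mean(1 − 0.5^n), where VAF is the bulk allele fraction and n is molecules per genotyped nucleus. Expect roughly 12–24%. A severalfold excess calls for tighter read and UMI support thresholds.

Answer the luminal versus myoepithelial question using only strict calls, leaving poorly covered clusters undecided. Then use permissive calls to compare expression inside carrier clusters, checking that strict calls give the same effect directions.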